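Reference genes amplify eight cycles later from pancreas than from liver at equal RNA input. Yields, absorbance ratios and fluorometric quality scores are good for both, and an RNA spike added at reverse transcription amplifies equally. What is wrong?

My best bet is that the pancreatic RNA is degraded. Pancreas is packed with RNase, and fragmented RNA still gives good yields and ratios. Fluorometric quality scores infer integrity from dye binding and can miss substantial damage. Your spike argues against inhibition, but says nothing about what happened before reverse transcription.

Biology probably contributes too. Digestive enzyme transcripts dominate pancreatic mRNA, so reference genes can run a few cycles later even in intact samples. I wouldn't accept that for the whole eight cycles, roughly 250-fold, without seeing the RNA.

Run both tissues on a TapeStation, Bioanalyzer or denaturing gel. A weak 28S band and a low smear in pancreas mean you need a new extraction. Take the pancreas first, within a minute or two of death, and immediately homogenize 20 to 30 mg in 1.5 to 2 ml of cold TRIzol. Alternatively, freeze small pieces in liquid nitrogen and homogenize without letting them thaw. If you use RNAlater, inject or finely mince the tissue, because soaking is too slow. Stay well clear of the interphase, include RNase inhibitor in the RT, and aim for a RIN of at least 7.

It's also worth incubating an aliquot at 37°C for an hour and running it beside one kept frozen. Further decay means RNase has carried through, which calls for another phenol extraction and less tissue next time.

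If the ribosomal bands are sharp and stable, confirm the input with an RNA-specific dye after DNase treatment, then measure 18S in random-primed cDNA. Similar 18S values with late reference mRNAs point to real expression differences. In that case, screen candidates such as Rplp0, Rpl13a and Ppia, and compare tissues as copies per ng RNA if none is stable across both.

For irreplaceable degraded samples, random hexamers and amplicons of 70 to 100 bases may recover usable data, provided you compare samples of similar integrity.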